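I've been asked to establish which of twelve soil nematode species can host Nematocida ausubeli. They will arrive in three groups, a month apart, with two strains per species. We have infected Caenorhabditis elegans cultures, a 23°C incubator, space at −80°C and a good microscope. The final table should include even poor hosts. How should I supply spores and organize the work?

The long calendar tempts me to make one batch, preserve it and treat it as unchanged. But a preparation can come through heating or chilling with its sturdy activities intact and its delicate ones gone. I remember that routinely heated serum yields cultures with plenty of the signalling protein Wnt3a but less of its carrier-bound form, probably through damage to the carrier.

My equivalent would be spores that still infect C. elegans but no longer manage a difficult species. The table would lose precisely the poor hosts I'm meant to include.

The analogy only tells me where to look. What is known for this parasite, from a single host pairing, is that storage at −80°C can take away marginal infectivity. A successful permissive control wouldn't clear the batch, and nobody knows whether extra spores would compensate.

I'll keep the live cultures going and purify anew for each group, timing larvae for that day. I'll filter, count and plate without freezing, giving all strains the same standard and higher doses and repeating the permissive and spore-free controls. I'll score at 72 hours, and only after another look at 120 will I enter "no infection detected".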